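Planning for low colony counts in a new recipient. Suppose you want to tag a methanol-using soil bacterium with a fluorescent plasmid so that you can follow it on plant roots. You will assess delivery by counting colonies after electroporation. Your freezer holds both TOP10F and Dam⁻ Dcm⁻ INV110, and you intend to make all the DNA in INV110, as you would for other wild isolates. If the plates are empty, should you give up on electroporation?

Test the source of the DNA before abandoning the technique. Unmethylated plasmid helps in some bacteria, but choosing a methylation-deficient host can also eliminate the colonies. In Methylotuvimicrobium alcaliphilum, a plasmid that transforms when grown in Dam⁺ Dcm⁺ TOP10F fails entirely when grown in a Dcm⁻ or Dam⁻ Dcm⁻ strain. For that organism, use TOP10F DNA, water washes, 1.8 kV in a 1 mm cuvette and 12 hours of recovery.

Your soil bacterium could favour either source. TOP10-derived DNA gives no electroporation colonies even in M. buryatense, so kinship is a poor guide, and empty plates from a single preparation cannot settle the matter.

Purify the same plasmid from TOP10F and INV110 by the same method. Divide one batch of washed cells among 1 µg of each preparation and a no-DNA control. Keep the pulse and recovery identical, and plate all the cells so that rare transformants are not missed. Do this three times. If both sources fail, revisit the conditions or try conjugation. If one regularly gives more colonies, make your tagging plasmid in that host.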